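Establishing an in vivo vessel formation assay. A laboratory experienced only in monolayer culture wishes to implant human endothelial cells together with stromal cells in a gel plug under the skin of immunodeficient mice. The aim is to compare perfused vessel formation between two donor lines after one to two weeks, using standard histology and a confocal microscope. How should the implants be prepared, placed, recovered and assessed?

A good starting point is two million cells per plug, at two endothelial cells to three stromal cells, in 200 µl of ice-cold, phenol red-free Matrigel of at least 8 mg/ml. Match endothelial passage, and use one stromal batch and one gel lot throughout. Collagen or fibrin is better if matrix composition must be defined.

Under isoflurane, inject six- to eight-week-old nude or NSG mice subcutaneously through a chilled 25G needle, pausing 30 seconds before withdrawal. Place one donor in each flank, randomising sides. Six to eight mice make a reasonable pilot, with additional stromal-only and cell-free controls.

At day seven, or fourteen for more mature vessels, inject 100 µl of fluorescent UEA-I lectin at 0.5 to 1 mg/ml into the tail vein to label perfused human endothelium. Have experienced facility staff do this, because a missed injection mimics failed perfusion. Euthanise after 10 to 20 minutes and remove each plug with its overlying skin, since plugs shrink and tear easily.

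Fix overnight in 4% paraformaldehyde and bisect. Use one half for paraffin sections with H&E and human-specific CD31 staining, and the other for 100 µm confocal sections.

Count human CD31-positive lumens containing red cells per mm², blinded, at three levels. This works even if the lectin fails. Average within plugs and compare donors paired by mouse, repeating with independent cell preparations.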